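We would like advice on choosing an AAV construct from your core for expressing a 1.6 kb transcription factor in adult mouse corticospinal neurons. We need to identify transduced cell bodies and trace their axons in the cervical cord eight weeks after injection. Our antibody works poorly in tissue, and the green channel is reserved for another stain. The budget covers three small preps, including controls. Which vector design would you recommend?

I'd use AAV1 carrying hSyn, your HA-tagged factor, P2A, mScarlet, WPRE and a polyA. At about 4 kb including ITRs, it fits comfortably, and HA staining replaces your antibody. Before packaging, confirm that the plasmid matches the untagged factor's activity in culture, since 2A or HA can weaken some factors despite good fluorescence. Then make these three preps:

- The experimental vector links factor expression to the axon label.
- The control expresses mScarlet alone, at matched titer.
- A DNA-binding mutant tests specificity.

If activity drops or you can't test it, instead package untagged factor, an inert control and a separate mScarlet tracer. Co-inject one part tracer with three parts factor or control, and confirm overlap by in situ hybridization.

Inject motor cortex at three or four sites, using 300 nl each at about 5 × 10^12 vg/ml. Choose spinal AAVretro instead if cortical expression must be limited to corticospinal neurons, accepting that other descending tracts will be labeled.

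Amplify with an mScarlet-reactive RFP antibody to see fine collaterals, and check two pilot mice at three weeks for nuclear HA (or transgene RNA) and cervical labeling.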